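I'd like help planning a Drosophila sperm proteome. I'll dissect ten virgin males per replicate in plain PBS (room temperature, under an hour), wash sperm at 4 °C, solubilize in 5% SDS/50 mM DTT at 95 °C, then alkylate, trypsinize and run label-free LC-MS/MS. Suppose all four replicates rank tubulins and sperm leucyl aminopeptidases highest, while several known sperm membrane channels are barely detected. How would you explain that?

The obvious reading is that the ranking reflects what a fly sperm is made of. It is nearly 2 mm long and almost all tail, with an axoneme and mitochondrial derivatives running along that length. Tubulins build the axoneme, and the sperm leucyl aminopeptidases are major components of the paracrystalline material in the major mitochondrial derivative. Both should dominate. Channels are present in far fewer copies, sometimes in only a small patch of membrane. Their hydrophobic segments also yield few convenient tryptic peptides, and those compete with abundant structural peptides for the instrument's attention. Some may also aggregate on heating in SDS.

Proteolysis during dissection without inhibitors could undo that reading, and agreement among replicates would not exclude it, since all are handled alike. However, it would have to remove most of several different channels, enough to create a gap of probably orders of magnitude. Your sperm remain largely intact, which shields most of their protein, and any proteases released from surrounding tissue are diluted in PBS for less than an hour. Cold washes then remove soluble enzymes, and hot SDS with DTT stops what remains. Even a protein clipped once or twice still gives most of its usual tryptic peptides. Nor does the abundance of the aminopeptidases imply digestion, because this family has altered catalytic residues and serves a largely structural role in sperm.

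The straightforward explanation therefore holds, and your preparation is suitable as planned. Tubulins and leucyl aminopeptidases rank highest because they really are very abundant, while the channels are scarce and difficult to measure by this method. Treat weak channel signals as being near the detection limit, without inferring that the proteins are absent or degraded. This is the pattern a good whole-sperm proteome should give.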